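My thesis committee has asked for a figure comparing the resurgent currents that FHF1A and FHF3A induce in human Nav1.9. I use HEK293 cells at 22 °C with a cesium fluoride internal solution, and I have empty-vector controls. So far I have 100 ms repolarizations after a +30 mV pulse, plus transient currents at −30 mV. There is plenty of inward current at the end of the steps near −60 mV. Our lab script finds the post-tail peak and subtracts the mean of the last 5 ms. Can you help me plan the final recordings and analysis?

Change the script in two ways: confine its search to an early window, and remove the final subtraction. The current you want peaks roughly 2 ms into repolarization and decays with a time constant near 8 ms at −70 mV. What remains at 100 ms is a separate, slowly developing current that your empty-vector cells should also show. The search can land on it, and subtracting it reduces a true early peak by however much it has grown since.

Here is the full procedure.

1. Record from a holding potential of −120 mV, with 20 ms at +30 mV and 100 ms returns spanning +10 to −100 mV at 5 mV spacing.
2. Scale traces to their transient peaks and lay each FHF group over the empty-vector group. Look for an extra early hump at −55 mV and below, strongest around −85 mV.
3. Set the search limits once for all groups. Begin where the control tail is nearly finished, and stop before the slow current builds. A 4 ms start is workable but costs around a fifth of the peak at −70 mV, so go earlier if you can.
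4. Compute percent resurgence as 100 × (greatest leak-subtracted inward current within those limits)/(peak transient current at −30 mV). Process controls the same way to reveal any residual tail.
5. Add sweeps with 1 s returns. Only the slow component should survive to the end.
6. Graph that final amplitude against voltage in a second panel. Overlay a scaled curve of activation(V) × availability(V) × (V − Erev), where Erev is the reversal potential. Collect gating curves for each construct, because A-type FHFs can move availability by about +10 mV.

A matching shape would support calling the late component window current, although it would not prove the mechanism. Rest your comparison of FHF1A and FHF3A resurgence on the early measurement.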